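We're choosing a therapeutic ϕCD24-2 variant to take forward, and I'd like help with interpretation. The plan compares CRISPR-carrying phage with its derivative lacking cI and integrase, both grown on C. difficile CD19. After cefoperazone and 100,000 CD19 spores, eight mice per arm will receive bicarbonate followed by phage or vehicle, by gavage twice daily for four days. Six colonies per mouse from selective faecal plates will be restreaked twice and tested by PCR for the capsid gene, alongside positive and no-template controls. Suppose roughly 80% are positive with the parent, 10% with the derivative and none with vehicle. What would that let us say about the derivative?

My first question is whether a capsid-positive colony means the same thing in both arms. Negative vehicle colonies argue against a cross-reacting resident prophage, but cannot control for carried-over phage. Two restreaks should remove nearly all passive carry-over, though, so I read positives as persistent carriage. For the derivative, that need not mean integration.

Could those positives be contaminating parent phage? Capsid PCR cannot distinguish the two, and selection for immune lysogens could amplify a small contaminant. That still requires an impure stock or transfer between groups, which I consider unlikely with plaque-purified stocks and separate housing. It would also make the derivative look worse, so it could not create the improvement. PCR across the deletion in the few positive isolates would settle it.

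I also notice that each percentage describes that arm's survivors. For 10% to represent as many carriers as 80%, the derivative arm would need an eightfold higher bacterial burden. Nothing given suggests that, and the faecal counts can check it.

I would conclude that the derivative greatly reduces phage carriage among recovered bacteria, consistent with much less lysogeny, but has not been shown to eliminate it. The comparison is about 38 of 48 colonies against 5 of 48, and those five could come from a single mouse. That favours taking the derivative forward, provided bacterial burden and disease outcomes are at least as good. I would characterise the residual positives before describing it as strictly lytic.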